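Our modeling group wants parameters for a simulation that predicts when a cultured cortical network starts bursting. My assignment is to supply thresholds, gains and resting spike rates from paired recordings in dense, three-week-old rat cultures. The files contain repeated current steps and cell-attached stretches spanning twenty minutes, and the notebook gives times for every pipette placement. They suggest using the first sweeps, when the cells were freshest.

Sealing onto a neuron mechanically launches a calcium wave that leaves responding neighbors overexcitable for minutes. Those first sweeps could inflate responders' evoked firing by about a quarter, making the simulated network burst too readily. Neither bath-filled pipettes nor constant input resistance clears them.

I'll time every sweep from the most recent seal or failed attempt, and fit only those at least 10 minutes later. Cell-attached stretches get that cutoff too, as a precaution. Where nothing qualifies, I'll request new recordings before handing over parameters.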